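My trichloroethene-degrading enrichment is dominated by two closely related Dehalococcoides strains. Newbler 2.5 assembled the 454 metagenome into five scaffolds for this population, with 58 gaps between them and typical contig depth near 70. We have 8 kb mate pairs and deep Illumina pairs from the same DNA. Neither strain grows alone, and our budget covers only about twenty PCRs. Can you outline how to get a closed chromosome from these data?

Many gaps within your scaffolds probably hold repeats that are already assembled as separate contigs. The crucial point is that a true bridge will often overlap imperfectly. A collapsed repeat can end in sequence from just one of its loci, so its tip disagrees with the flanks at all the others.

1. Query all contigs, including unbinned ones, with the 1,000 bases bordering each side of each gap. Use BLASTN on both strands, with provisional thresholds of over 95% identity and an E-value under 1e-10 for the aligned portion alone.

2. Retain properly oriented hits that reach into the gap despite an unaligned repeat tip. Requiring agreement to the last base would lose real bridges. Divide depth by single-copy depth to estimate copies, so 350 over 70 suggests five. Nobody has established a safe tip length, so inspect each case and search for the tip among other gap flanks.

3. Walk onward from the recruited contigs until both sides connect. Repeats may be used repeatedly.

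4. Align the path and delete the conflicting repeat tips in favour of the unique flanks. Build the consensus afterwards, including each overlap once. An untrimmed merge transplants sequence between loci, and concatenation can duplicate hundreds of bases.

5. When a direct join is also possible, test the version containing the element first. Target-site duplications can make a false direct join map convincingly.

6. Check added lengths against the mate-pair estimates. For a fill one repeat too short, link two copies with 50 Ns and look for correctly spaced pairs across them, which demonstrate a tandem somewhere. For an overlong fill, look for clipped reads showing that one strain lacks the insertion.

7. Preserve similar contigs with partial depth as separate strain variants. You need additional data to say which strain owns each.

8. Remap your pairs, review joins below roughly fivefold depth, and correct repeat interiors with uniquely anchored 8 kb pairs.

Spend the PCRs on ribosomal operons, long arrays of short repeats and regions without reads.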